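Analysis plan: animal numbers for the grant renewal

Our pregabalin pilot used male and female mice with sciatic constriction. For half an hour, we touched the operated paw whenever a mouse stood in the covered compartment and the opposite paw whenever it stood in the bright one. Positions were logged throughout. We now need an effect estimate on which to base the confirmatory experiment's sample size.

Before estimating anything, we will establish that vehicle mice of each sex learned avoidance. Females may fail where males succeed, despite similar session totals. We will subtract percent time in light during the first five minutes from that during the last five, requiring overall dark preference and a convincing rise, judged by its confidence interval and individual animals.

Including a sex without avoidance could halve the effect and roughly quadruple the calculated sample. That sex's drug response will be labeled inconclusive, and its protocol piloted again before we set its numbers.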